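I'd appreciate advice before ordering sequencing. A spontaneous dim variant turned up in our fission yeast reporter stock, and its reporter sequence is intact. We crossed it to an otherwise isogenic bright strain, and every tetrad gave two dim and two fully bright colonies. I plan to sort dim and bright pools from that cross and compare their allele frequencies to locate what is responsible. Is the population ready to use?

Yes, go ahead. Unselected intercrossing deserves priority over extra sorting when many variants segregate and linked ones with opposing effects conceal each other. Even there, labs disagree on the payoff, so you would check it against an ordinary cross.

Your two-to-two tetrads in an isogenic background indicate a single locus, with no opposing neighbors to separate. Sort the two classes once, sequence both, and look for the variant that is nearly fixed in the dim pool and nearly absent from the bright one. Confirm it by restoring the original allele.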